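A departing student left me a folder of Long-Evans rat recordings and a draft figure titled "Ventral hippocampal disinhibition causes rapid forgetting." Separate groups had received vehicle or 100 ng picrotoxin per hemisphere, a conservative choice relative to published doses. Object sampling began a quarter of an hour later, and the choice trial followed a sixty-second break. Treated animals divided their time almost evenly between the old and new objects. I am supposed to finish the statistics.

That title is premature. Even 100 ng at this site can leave most rats with seizure-related signs and cut their initial exploration, with no shock or water restriction involved. An even split cannot separate those explanations from forgetting. Not every laboratory sees this, so I need to look at our footage.

I will log shakes, facial twitches, wild running, clonus and postural collapse for every animal, having decided beforehand to drop those that convulse or explore for under 5 seconds in either phase. Shaking rats survive that filter, so I will plot each index, (novel − familiar)/(novel + familiar), against signs and sampling time. Quiet footage still cannot exclude electrical seizures.

Then come group comparisons of sampling, crossings and the index, plus the treatment-by-object interaction. Extra time on the old object would suggest forgetting, whereas less on the new one might reflect salience.

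If signs or poor sampling accompany the effect, the figure will report reduced novelty preference with those caveats. I will also propose counterbalanced muscimol, since even sixty-second recognition can require the dorsal hippocampus.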